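This guidance is for experiments that use extracellular catalase to learn how H₂O₂ shapes the differentiation of human monocytes into dendritic cells. The usual assumption is that removing peroxide from the medium also lowers oxidants inside the cells, but the two readings move in opposite directions. After seven days with 1000 U/mL catalase in serum-containing medium, including two final days of LPS maturation, expect medium H₂O₂ to be about a third lower and the intracellular oxidant signal about 60% higher than without catalase.

The signal probably rises because the cells produce more oxidant. They may be compensating for peroxide lost to the medium, or catalase or a contaminant may instead divert them to a macrophage-like state with higher oxidant levels. In either case, intracellular oxidants contribute to the low CD86 expression and high LDL uptake of these cells. Suppressing them with the flavoprotein inhibitor diphenyleneiodonium (DPI) or the mitochondrial antioxidant MitoQ raises CD86, and MitoQ lowers LDL uptake.

Measure both compartments in the same cultures, against untreated cells from the same donor. One way is to use an Amplex peroxidase assay on the supernatant and CellROX flow cytometry on the cells. CellROX is not specific for H₂O₂, so report its reading as an oxidant signal.

Then test whether your phenotype depends on intracellular oxidants. Grow cells with and without catalase, giving each group vehicle, 20 nM MitoQ or 10 µM DPI, and read the phenotype, oxidant signal and viability on day 7. If a compound lowers the signal and counteracts catalase's effect in viable cells, treat intracellular oxidants as a contributor. DPI inhibits both NADPH oxidase and mitochondrial flavoproteins, so it cannot identify their source.

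Check specificity by replacing catalase with 250 U/mL glutathione peroxidase, which also lowers CD80/CD86 in these cultures, though less strongly. Include an inactivated-catalase control and test the enzyme stock for endotoxin.

The rise is established for LPS-matured human monocyte-derived dendritic cells after a week at this catalase dose. With other scavengers, doses or cell types, or with brief exposures, measure both compartments anyway, and confirm a rise before investing in the full set of inhibitor cultures. A medium reading alone is enough when you only need to know whether catalase removed extracellular peroxide. Whenever you want to explain a phenotype in these dendritic cultures, measure both compartments and include the MitoQ and DPI groups from the start.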